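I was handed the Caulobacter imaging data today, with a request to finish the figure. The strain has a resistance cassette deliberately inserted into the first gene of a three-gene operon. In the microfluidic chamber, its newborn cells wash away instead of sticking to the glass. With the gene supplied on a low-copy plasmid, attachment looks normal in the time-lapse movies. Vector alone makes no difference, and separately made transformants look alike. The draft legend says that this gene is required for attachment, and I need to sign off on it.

The natural first move is to count attached cells, compare the plasmid strain with vector alone and approve the legend. That would establish rescue while leaving its cause open. The cassette may silence genes two and three. Although the plasmid replicates by itself, a single crossover beyond the cassette could put its promoter and an intact first gene in front of them, with resistance retained. A double crossover could erase the cassette. Bare vector has no matching sequence, so it controls for neither event, and independent transformants could all have regained downstream expression.

Support for this mechanism is sparse and indirect, and I do not know its frequency in Caulobacter. I will have to look at these strains.

First, I will repeat the imaging with wild type, mutant, vector control and rescued clones, splitting each culture between the chamber and an RNA preparation. RT-qPCR will target genes two and three, which the plasmid lacks. The legend depends most on this measurement.

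Second, I will examine the locus in each rescued clone. Chromosomal primers beyond the cloned fragment will reveal repair as a wild-type-sized product. A vector primer paired with a chromosomal primer will reveal integration. A successful miniprep would settle nothing, since free and integrated copies can coexist.

Third, I will read the results together. If cells attach while both downstream genes stay silent, the first gene suffices for rescue. If expression has returned, the legend can name only the operon.

Fourth, if it remains ambiguous, I will build an unmarked in-frame deletion, supply the gene from a distant site with minimal shared sequence, and measure expression again.

Finally, I will search our collection for other alleles. An insertion that silences the downstream genes equally, preserves the first gene's function and still permits attachment would argue against downstream loss as the sole cause. The draft could be right even if this rescue cannot prove it.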